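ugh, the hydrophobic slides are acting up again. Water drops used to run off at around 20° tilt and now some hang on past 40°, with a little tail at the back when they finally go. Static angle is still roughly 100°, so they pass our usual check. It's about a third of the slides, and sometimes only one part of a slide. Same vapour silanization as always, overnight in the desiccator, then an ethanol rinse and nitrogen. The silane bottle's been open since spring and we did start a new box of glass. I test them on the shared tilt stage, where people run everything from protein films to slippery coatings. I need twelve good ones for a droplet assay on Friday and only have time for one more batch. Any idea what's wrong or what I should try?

My best bet is a patchy coating. Poorly covered spots hold the drop's rear edge, giving that tail, while barely changing the static angle. With one batch left, I'd tackle all three likely causes together.

1. The new glass may carry residue, which best explains bad regions on a slide. Sonicate for 10 minutes each in detergent, water and ethanol, dry, then plasma clean for 5 minutes. Check that water sheets evenly on a spare, and coat immediately.
2. Moisture may have degraded the silane. Use a fresh or borrowed unopened bottle at your usual dose, check the desiccator seal, and space the slides evenly.
3. The shared stage may be transferring protein or oil. Even oil from a slippery coating can make silanized glass stickier, by collecting in a tiny ridge that pins the drop's edge. Clean the stage, use fresh tweezers, and put each slide on a clean carrier.

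Before coating, test a few untested slides, if any remain, on a clean carrier. If all pass, suspect the stage. Also sonicate a bad slide in toluene, then ethanol. Recovery points to removable residue, while no change suggests poor coverage.

Coat about 24, including some old glass if available, and select by roll-off near 20° at three positions with a fixed drop volume. Use spares or areas outside the assay path. If you fall short, screen your existing slides the same way, since about two thirds should still be usable.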